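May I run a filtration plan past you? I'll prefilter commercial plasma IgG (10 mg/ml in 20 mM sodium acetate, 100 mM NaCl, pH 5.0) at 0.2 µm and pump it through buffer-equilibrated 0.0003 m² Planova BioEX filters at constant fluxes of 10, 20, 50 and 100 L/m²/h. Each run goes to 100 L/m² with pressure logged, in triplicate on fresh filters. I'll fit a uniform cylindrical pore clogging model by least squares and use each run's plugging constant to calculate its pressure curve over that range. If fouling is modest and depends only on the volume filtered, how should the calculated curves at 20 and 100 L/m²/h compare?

Let's start with the clean filter. At constant flux, the starting pressure P0 is proportional to flux, so with the same viscosity and membrane resistance we begin five times higher at 100 than at 20 L/m²/h. For uniformly narrowing cylindrical pores, we can write P/P0 = 1/(1 − KV/2)², where V is throughput per area and K is the plugging constant. If fouling depends only on volume, K is the same at both fluxes.

Could choosing the wrong clogging mechanism change our comparison? Cake, intermediate, standard and complete blocking diverge when fouling is heavy or when we extrapolate. With modest fouling, all reduce to nearly the same straight-line rise, and we are calculating only within the fitted range. The choice should therefore barely affect our curves, although a good fit won't identify the mechanism.

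So we expect two gently rising curves, with the 100 L/m²/h pressure about five times the 20 L/m²/h pressure at every throughput, and its absolute rise also five times larger. Plotted as P/P0 against L/m², they should coincide within filter-to-filter variation. Against time, the faster run reaches the same fractional rise in one hour that the slower one reaches in five.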